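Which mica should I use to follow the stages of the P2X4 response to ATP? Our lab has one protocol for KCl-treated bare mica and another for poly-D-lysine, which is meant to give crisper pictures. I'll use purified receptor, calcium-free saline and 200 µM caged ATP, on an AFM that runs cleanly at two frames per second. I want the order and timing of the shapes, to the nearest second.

Best answer: Scan speed is what people usually fret about, but two frames per second is adequate for the precision you want.

Think about where the extra crispness comes from. It comes from a stronger grip on an object whose motion is your measurement. A grip cannot be relied on to stop unwanted wandering while sparing the movements that belong to function. If it works by charge, it may also collect a ligand meant for the protein.

With polylysine, the movement at risk is the parting of the subunits, and the ligand at risk is ATP. P2X4 on that coating requires about 1 mM ATP, and its stages unfold over minutes to half an hour. On KCl-treated mica, similar stages come at roughly half a second and five seconds after uncaging. The coating probably accounts for the gap, although pH and ATP delivery haven't been ruled out. Your crisp movie would likely show nothing, and raising the dose would give you a misleadingly slow timetable.

Take the bare mica. Cover it, freshly cleaved, with 1 M KCl and 10 mM Tris-HCl, pH 8.0, for 30 minutes. Rinse into 25 mM Tris-HCl, pH 7.4, 137 mM NaCl and 2.7 mM KCl. Adsorb the receptor for about 30 minutes and rinse gently, aiming for at least ten separated particles per field. Add the caged ATP protected from light, take a baseline, and flash while scanning. Put up with the particles moving, and win back the sharpness by aligning and averaging about ten from each time point.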